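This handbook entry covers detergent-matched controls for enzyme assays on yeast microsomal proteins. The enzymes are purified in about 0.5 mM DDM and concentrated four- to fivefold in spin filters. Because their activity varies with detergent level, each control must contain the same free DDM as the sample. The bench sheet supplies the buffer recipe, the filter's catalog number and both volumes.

Base each control on retention measured for your filter and buffer.

1. Identify the device, because micelle mass versus cutoff does not predict retention. Dilute DDM largely passes 50 kDa PES but can roughly triple over 50 kDa cellulose or 30 kDa PES.
2. Spin protein-free buffer identically, because starting concentration also matters.
3. Assay the feed, retentate and filtrate, since balanced amounts confirm the measurement.
4. Match the control to that retentate, because general estimates rest on few devices.
5. Assay protein-rich or lipid-rich samples directly, since they may retain more, remembering that totals include bound detergent.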